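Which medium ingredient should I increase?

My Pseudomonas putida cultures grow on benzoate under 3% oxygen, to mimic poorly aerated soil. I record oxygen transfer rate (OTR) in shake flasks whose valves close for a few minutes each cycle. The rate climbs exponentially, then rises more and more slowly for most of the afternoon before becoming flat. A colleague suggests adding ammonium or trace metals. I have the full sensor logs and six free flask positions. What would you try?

Try different filling volumes before changing the recipe. With 3% oxygen, a bend lasting hours is what you should expect from oxygen limitation alone. The crisp corner people associate with that limitation comes from experience with air.

Your headspace holds a seventh of the usual oxygen reserve. Look in the logs for drops during closures and a downward trend as respiration rises. Both lower the saturation concentration C* in OTR = kLa × (C* − C), where kLa is the transfer coefficient and C is dissolved oxygen. Your driving force is therefore unlikely to be constant.

Use the six positions for 10, 20 and 30 mL, each with normal and doubled ammonium. If fuller flasks bend earlier and plateau lower, while ammonium changes nothing, transfer is the likely limit. If ammonium moves the bend, nitrogen matters too. Either way, calculate growth only from the straight region of ln(OTR) against time.

Depletion has not been proven to cause such rounding, and oxygen affinity could play a part. Still, the shape alone is no evidence of a deficient medium.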